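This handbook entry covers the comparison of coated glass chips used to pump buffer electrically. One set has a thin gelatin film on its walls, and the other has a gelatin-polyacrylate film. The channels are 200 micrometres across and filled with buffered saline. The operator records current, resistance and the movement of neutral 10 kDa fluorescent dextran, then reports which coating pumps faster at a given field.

The standard practice is to read flow from one neutral tracer, which can mislead when it travels through a polymer network. Even in 2% gels, larger dextrans may run about half as fast in gelatin but faster in an anionic blend. Here the polymer only lines the walls. The dextran crosses open buffer with no mesh to sort it, so one size suffices.

1. Use at least three channels per coating, because films vary.
2. Obtain the field from E = IR/L, with current I, resistance R and length L, so that electrical differences are accounted for.
3. Time the front over equal powered and unpowered intervals, keeping reservoirs level to avoid pressure flow.
4. Compute μ = (v_on − v_off)/E to allow for diffusion.
5. Report the ratio of mean mobilities, which here compares the pumping directly.

Should you ever fill these channels with gel, compare 3, 10 and 70 kDa tracers in each filling. Reports of size effects are inconsistent, so they need a local check.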